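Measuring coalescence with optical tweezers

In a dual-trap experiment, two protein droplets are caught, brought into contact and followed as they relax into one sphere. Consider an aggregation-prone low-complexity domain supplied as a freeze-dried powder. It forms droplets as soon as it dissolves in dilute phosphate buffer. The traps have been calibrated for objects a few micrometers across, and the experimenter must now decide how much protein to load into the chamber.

Most people first load as much as they can spare, expecting bigger droplets. Extra protein raises the equilibrium volume of dense phase, but a sticky domain can stall as submicron droplets that fail to merge even when held together for minutes. Fusion may occupy only a narrow window at modest concentration.

Begin at the lowest concentration that gives droplets and double it stepwise. Match the final pH, because the powder can carry acid. Trap pairs at equal sample ages, and select the loading by droplet diameter and the fraction of contacts that merge.

Cloudiness is a poor guide, since it depends on both droplet size and number. A nearly clear sample may lie far above saturation. Dilute it twofold with the same buffer and watch for several minutes. It may turn cloudier as its droplets grow, although fusion can require further dilution. Check thioflavin T fluorescence before calling stalled droplets aggregates, and measure within its lag phase.

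Evidence for this behavior is limited, so locate the window afresh for each construct, buffer and preparation.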